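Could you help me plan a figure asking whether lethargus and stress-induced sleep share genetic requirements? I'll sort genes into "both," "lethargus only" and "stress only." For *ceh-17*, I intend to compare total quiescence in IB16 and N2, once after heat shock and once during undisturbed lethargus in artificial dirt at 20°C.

Secure the lethargus call first, or *ceh-17* could land wrongly under "stress only." IB16's background disguises a lethargus deficit that outcrossing brings out. Genotype for its *fln-2(ot611)* allele, whose part in this is still unsettled, and check whether longer movement is followed by longer sleep. That response is undetectable in both stock and outcrossed mutants. Next, backcross to your control, keeping *np1* and excluding *ot611*. Masking after heat shock is an open question, so run control, stock and backcrossed worms in both assays. Assign the category from the backcrossed line.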